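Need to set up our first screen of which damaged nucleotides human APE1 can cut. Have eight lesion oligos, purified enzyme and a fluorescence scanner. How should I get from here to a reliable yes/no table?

Screen all eight as fluorescently end-labelled duplexes in two buffers, since high magnesium can hide cutting at some damaged bases and abasic adducts, even with excess enzyme. Use HEPES with 50 mM KCl and 0.1 mg/ml BSA, at pH 7.5 with 5 mM MgCl2 and at pH 6.8 with 0.1 mM. Allow for EDTA in stocks.

Try 20 nM duplex with 1, 10 and 100 nM APE1 for 10 and 60 minutes at 37°C. Stop with formamide/EDTA and run 20% urea gels. Include tetrahydrofuran and undamaged duplexes, a product marker, and no-enzyme lanes for every lesion. Heat gently, as some lesions break.

Score yes for a correctly sized, enzyme-dependent band clearly above controls in three independent runs. Score no only if both buffers fail with longer incubation while tetrahydrofuran is cut, and report buffers and detection limits. Confirm positives with a 3′ label, since exonuclease pausing can mimic incision, and weak ones against an inactive mutant to exclude contaminating bacterial enzymes.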